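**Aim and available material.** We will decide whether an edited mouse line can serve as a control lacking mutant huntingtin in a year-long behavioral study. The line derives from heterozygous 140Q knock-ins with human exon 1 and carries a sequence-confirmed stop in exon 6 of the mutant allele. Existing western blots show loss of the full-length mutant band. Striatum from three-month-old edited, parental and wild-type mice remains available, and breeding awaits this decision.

**Primary analysis.** Eligibility depends on whether exon 1-sized protein persists, as it can even with this longer reading frame. We will probe with mEM48 on nitrocellulose. Using 1C2, which can miss the endogenous fragment, or PVDF, which can lose it, might wrongly qualify the line.

**Procedure.** After confirming that the mEM48 epitope is retained, we will sonicate tissue in RIPA with protease inhibitors, resolve whole lysates on 4-12% Tris-glycine and transfer with the stack attached. Antibody titration will begin at 1:50. A repeat-matched exon 1 transgenic sample will define the scoring position, expected near 50 kDa here but potentially near 100 kDa on Tris-acetate.

**Validation.** Because reagent performance is inconsistent across laboratories, the analyst must compare both antibodies and membranes on parental tissue. A run counts only if the parental small fragment is visible.

**Decision rule.** A comigrating band or aggregate signal in the stack, absent from wild type, disqualifies the line. Otherwise, breeding will proceed, with mutant protein described as undetectable by this assay.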